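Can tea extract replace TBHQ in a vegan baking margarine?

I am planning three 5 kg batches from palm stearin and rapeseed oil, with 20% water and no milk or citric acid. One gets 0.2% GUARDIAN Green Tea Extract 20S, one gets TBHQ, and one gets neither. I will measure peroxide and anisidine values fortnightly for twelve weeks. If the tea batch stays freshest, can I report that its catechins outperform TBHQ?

Your recipe has no milk to buffer the water, and all the extract is going into just one litre of it. In this kind of margarine, that product takes the water phase from nearly pH 8 to a little above 4. You would never guess this from catechins, which are very weak acids with a first pKa around 8–9, but you are adding a whole commercial preparation.

Your tea batch will therefore differ from the other two in both antioxidant and pH. Acidity stabilizes catechins and generally makes iron and copper more soluble. How much it contributes to the extract's protection is unsettled, and your three batches cannot separate it out. I would do the following.

1. Read the extract's specification to see what else is declared.
2. Dissolve your lot in your process water at 10 g/L, which corresponds to 0.2% of a margarine containing 20% water. Measure its pH alongside the untreated water, and plan around the extract solution's value.
3. Add a fourth batch without antioxidant, and acidify its water to that value. Do the same for the TBHQ batch. Dilute hydrochloric acid suits laboratory samples, whereas citric acid would also chelate metals.
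4. Fill a 0.25 L beaker with each finished margarine and hold it at 80 °C for two hours. Pipette off the separated water and let it cool to room temperature.
5. Read each sample with a glass electrode calibrated at pH 4.01 and 7, handling the extract-free batches identically. Expect the three matched batches to lie close together, well below the untouched blank.

The two blanks show what acidification does by itself, and tea against the acidified blank shows what the extract adds. Make all four batches, and report the whole extract's performance against TBHQ at the same pH.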